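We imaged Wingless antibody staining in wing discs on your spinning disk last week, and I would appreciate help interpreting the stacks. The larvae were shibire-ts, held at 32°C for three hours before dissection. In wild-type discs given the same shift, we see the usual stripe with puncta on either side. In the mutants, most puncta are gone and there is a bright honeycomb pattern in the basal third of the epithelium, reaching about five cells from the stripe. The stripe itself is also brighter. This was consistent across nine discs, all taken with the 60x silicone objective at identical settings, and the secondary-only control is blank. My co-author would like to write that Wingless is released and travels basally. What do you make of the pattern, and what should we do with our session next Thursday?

The honeycomb is most likely Wingless accumulating on basolateral cell surfaces because it can no longer be internalised. The normal puncta are largely endosomes, so their loss fits a dynamin block. However, accumulation doesn't establish the route. Your discs had a gradient before the shift, so the honeycomb may be redistributed old protein, with new protein going elsewhere. Wingless could also be released apically and then captured basally by glypicans or receptors, and a permeabilised stain cannot separate surface protein from protein just beneath the membrane. The brighter stripe could reflect reduced uptake or impaired release.

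For now, I'd write that "Wingless accumulates at basolateral cell outlines near its source when dynamin function is blocked."

On Thursday, prioritise an extracellular stain. Dissect straight into ice-cold medium, incubate the live discs with anti-Wingless at about three times your usual concentration for 30 to 60 minutes on ice, rinse cold, and fix before using any detergent. Shibire recovers within minutes at room temperature, so chill immediately. A honeycomb that persists is extracellular. If it disappears while wild-type discs show their normal surface staining, suspect an intracellular pool. The peripodial membrane restricts antibody access, so weak apical signal means little.

Compare both genotypes after 0, 30, 60 and 180 minutes at 32°C, ideally in a water bath, with conventional stains alongside. Early basal signal that widens would fit either basal spread or redistribution, whereas a pattern appearing only at three hours could reflect tissue damage. If larvae are limited, keep 0 and 60 minutes.

Keep the silicone objective, take 0.3 to 0.5 µm steps through the full depth including the lumen, and set exposure on the mutant stripe. Add E-cadherin and phalloidin after fixation to check polarity and locate the basal surface, then plot intensity against distance from the stripe for each disc. You can also reslice your existing stacks now to check that folds aren't confusing the depth.

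To claim basal travel, you would ultimately want a timed pulse of tagged Wingless from the stripe, showing where it first emerges and how it spreads with endocytosis intact. Under a block, constitutively expressed Hedgehog-GFP can build up basally while newly induced protein forms more apical puncta. Wingless may differ, so compare constitutive expression with Gal80ts induction starting alongside the block, supplying wild-type dynamin in the stripe to preserve release.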